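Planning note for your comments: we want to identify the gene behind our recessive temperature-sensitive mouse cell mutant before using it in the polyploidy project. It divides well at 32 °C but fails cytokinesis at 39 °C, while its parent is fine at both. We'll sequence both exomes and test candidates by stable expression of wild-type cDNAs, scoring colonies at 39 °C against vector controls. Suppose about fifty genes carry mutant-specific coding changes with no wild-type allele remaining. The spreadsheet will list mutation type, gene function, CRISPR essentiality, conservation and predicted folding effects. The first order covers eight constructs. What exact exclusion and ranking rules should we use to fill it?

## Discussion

The conventional filter would favour conserved, mildly destabilizing missense changes in essential genes, and discard nonsense or frameshift alleles because the cells grow at 32 °C. That assumes the mutant protein is what responds to temperature. The observations show only that division does.

A dividing cell pulls against its own cortex and membrane, and warming changes their mechanics and turnover. A supporting protein could be dispensable at 32 °C but necessary to hold the furrow at 39 °C. Its complete loss would be recessive, temperature sensitive and rescuable by cDNA, just as a thermolabile allele would. Such a gene could also look nonessential in CRISPR screens run at 37 °C in other lines. It is uncertain which mechanism applies, but a null is plausible enough that filtering it out would be a serious gamble. Recessiveness has already been used to reach fifty genes, leaving the specific cytokinesis defect as the best discriminator.

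Accordingly, exclude only calls that are unreliable, shared with the parent or accompanied by a wild-type allele. Exclude nothing for mutation type, nonessentiality or a benign folding prediction.

Rank first by function. The top tier contains direct cytokinesis genes, covering the contractile ring, formins, Rho regulation, central spindle, septins and abscission, including those with paralogues. The second contains other cytoskeletal, membrane trafficking and mitotic genes, and the third contains everything else. Within each tier, put probable nulls, meaning early stops, frameshifts and canonical splice changes, level with missense or in-frame changes that affect conserved residues or are predicted to destabilize folding. Remaining variants follow. Break ties by how directly the gene is linked to furrowing or abscission, then by conservation, giving essentiality no weight.

Order the first eight on that list, so that a truncated, nonessential cytokinesis gene comes ahead of an attractive missense change in an unrelated essential gene.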